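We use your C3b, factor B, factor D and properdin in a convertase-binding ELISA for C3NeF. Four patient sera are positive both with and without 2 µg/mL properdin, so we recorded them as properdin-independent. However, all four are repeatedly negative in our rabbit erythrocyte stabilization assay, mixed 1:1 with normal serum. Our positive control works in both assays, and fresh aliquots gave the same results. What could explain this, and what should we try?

These may well be properdin-inhibited C3NeFs, which stabilize the convertase only without properdin. Normal serum supplies properdin to your rabbit assay, while 2 µg/mL is below circulating levels and can leave the ELISA positive.

Repeat the rabbit assay with and without a properdin inhibitor, such as Salp20 at 6.25 µg/mL of undiluted serum. Score once control lysis reaches background, around 30 and 40 minutes with properdin but 50 and 60 without, using separate healthy donor cutoffs. Activity only under blockade supports this subtype. Also titrate ELISA properdin (zero, then 0.5 to 4 µg/mL or higher). Inhibited antibodies lose binding sooner than independent ones, but thresholds aren't validated, so include typed references.

Alternatively, stabilization may be too weak to detect. A strong control doesn't establish sensitivity, so dilute yours to match the patients' ELISA signals and see whether it still registers.

Antibody against factor B or C3b would also bind regardless of properdin. Compare complete convertase with C3b alone, factor B alone and blocked wells without antigen. Signal on a single protein suggests a component autoantibody, while signal everywhere indicates nonspecific binding.

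A nephritic factor can also consume the donor's complement in the fluid phase. Purify IgG on protein G and add it to normal and properdin-depleted serum at roughly 0.25 to 1 mg/mL, sampling decay every 5 to 10 minutes alongside healthy IgG. Inhibited antibodies should stabilize much better in the depleted serum.

If that remains negative, measure Bb retention on your ELISA plate after 20 to 30 minutes' decay, with and without properdin, or send IgG for a sheep cell assay using preformed convertases. For now, record them as “convertase-binding IgG positive, stabilization not demonstrated, subtype undetermined.”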